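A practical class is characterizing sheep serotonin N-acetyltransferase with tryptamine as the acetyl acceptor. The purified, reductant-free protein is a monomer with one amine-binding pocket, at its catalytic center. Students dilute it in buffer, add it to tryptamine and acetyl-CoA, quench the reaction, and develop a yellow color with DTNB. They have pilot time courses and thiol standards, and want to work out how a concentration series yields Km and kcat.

Each acetyl group transferred releases one CoA thiol, so the color measures turnovers during the incubation. That count gives a steady-state rate provided the enzyme's activity stays constant.

Handling can complicate this for SpeG, whose polyamine substrate also binds an allosteric site between subunits. That enzyme is diluted and pre-incubated with polyamine before acetyl-CoA is added, because it can otherwise appear far less efficient. The class's enzyme is a monomer whose only amine pocket is catalytic. There is no second site to prime, so the usual derivation and order of addition apply.

At fixed acetyl-CoA, let E be total enzyme concentration and S be tryptamine concentration. In the simplest scheme, formation and breakdown of the productive complex C balance, giving (E − C)·S = Km·C. Rearranging gives C = E·S/(Km + S). Since v = kcat·C, it follows that v = kcat·E·S/(Km + S). The procedure follows from this equation.

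1. Because E must be known, measure the protein concentration and dilute it accurately in plain assay buffer.
2. Because both the rise and the plateau are needed, prepare tryptamine concentrations from well below to well above half-saturation, with the same saturating acetyl-CoA concentration throughout.
3. Start each reaction by adding enzyme, holding the temperature constant.
4. Because S is treated as constant, quench with guanidine-HCl within the linear period, at no more than about 10% consumption.
5. Add DTNB, read at 412 nm, and subtract a matched enzyme-free blank to obtain ΔA.
6. Calculate v = ΔA/(m·t), where t is reaction time and m is the slope of absorbance against concentration for thiol standards taken through the same additions.
7. Fit the rate equation by nonlinear regression and check the residuals.

The fitted plateau divided by E is kcat, and the tryptamine concentration giving half that plateau is Km under these conditions.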